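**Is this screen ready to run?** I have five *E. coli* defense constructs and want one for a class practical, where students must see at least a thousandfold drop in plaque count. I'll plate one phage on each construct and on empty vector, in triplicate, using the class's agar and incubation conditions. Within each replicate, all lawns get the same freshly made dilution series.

**Best answer**

The usual worry is a stock losing titer, but sharing a fresh dilution series means that any earlier loss cancels from the ratio.

You are also judging inhibition by an endpoint that reduced activity may still reach, which can hide sizeable effects. With phage defense, infections yielding fewer progeny probably still form plaques, so plating can make a protective gene look weak. That misleads when the count is taken as a measure of overall protection.

Your requirement, however, is the plaque count itself, under the very conditions you're testing. A construct might protect well while plating normally, and it would still be useless for this practical.

Run it as planned. Divide each titer by the empty-vector titer, and pick a construct that stays comfortably below 0.001 in all three replicates.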